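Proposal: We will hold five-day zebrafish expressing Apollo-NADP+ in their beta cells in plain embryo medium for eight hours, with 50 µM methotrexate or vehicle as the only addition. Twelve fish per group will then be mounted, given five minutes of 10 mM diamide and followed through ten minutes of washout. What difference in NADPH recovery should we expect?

Review: The long exposure made me pause, since an inhibitor given for hours can reach a second process and cancel its own visible effect. In fish stressed with glibenclamide, eight hours of methotrexate erases the plateau deficit that a final hour reveals, possibly by stopping NAD kinase from enlarging the NADP+ pool.

That masking needs a stress adaptation to suppress, and your fish receive no stressor. In unstressed larvae, one hour of methotrexate significantly changes neither the plateau nor the half-time, though eight hours is untested and could also affect resting NADP+ synthesis.

Similar curves in both groups, with recovery in about five minutes, are a reasonable prediction, so keep the schedule to test it, but compare absolute baselines too and add a one-hour arm before attributing any result to folate cycling alone. Calculate each fish's plateau shift as anisotropy at the end of washout minus that at the end of baseline. Fit half-time separately, and report the result as applying to resting beta cells.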